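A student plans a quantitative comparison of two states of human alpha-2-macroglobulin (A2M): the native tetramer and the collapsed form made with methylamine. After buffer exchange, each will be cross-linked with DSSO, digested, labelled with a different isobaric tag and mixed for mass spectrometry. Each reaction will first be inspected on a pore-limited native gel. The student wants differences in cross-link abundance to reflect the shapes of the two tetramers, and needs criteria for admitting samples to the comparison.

**1. Should the student require both samples to give a single tetramer band?**

No. DSSO-treated native A2M partly splits into dimers on this kind of gel, although it elutes as a tetramer in size-exclusion chromatography (SEC). The methylamine form cross-links more readily across the tetramer and is not known to split. A single-band rule could therefore keep rejecting usable native samples while passing their partners. Tagging the peptides later changes none of this.

**2. How should the samples be prepared and assessed?**

Treat each form at 0.42 µM with 420 µM DSSO for one hour at room temperature, then quench with 50 mM Tris-HCl. Prepare a solvent-only control for each form.

Run all four samples on Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4. The essential comparison is between each treated sample and its own control, loaded at the same concentration.

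When both elute at the tetramer position, collect the treated peak and leave out its shoulders. If there is tailing or an additional species, retain only well-resolved tetramer fractions. Exclude anything larger, since it may contain links between separate tetramers.

When a control dissociates, correct the preparation or column conditions before assessing the cross-linking. When only the treated complex is mostly lost, try a lower DSSO dose, applying it to both forms so that they remain comparable.

**3. If the collected native peak still gives gel dimers, what can the student conclude and do?**

The column shows that intact complex is recoverable and that the protein is mostly tetrameric in solution. It does not reveal whether electrophoresis creates the dimers or whether some were already free but unresolved. Nor has this purification been shown to yield better data than omitting it. The student should reject a batch if its control is intact but too little treated tetramer is recovered. With enough of each tetramer in hand, the student should digest, label and mix them.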